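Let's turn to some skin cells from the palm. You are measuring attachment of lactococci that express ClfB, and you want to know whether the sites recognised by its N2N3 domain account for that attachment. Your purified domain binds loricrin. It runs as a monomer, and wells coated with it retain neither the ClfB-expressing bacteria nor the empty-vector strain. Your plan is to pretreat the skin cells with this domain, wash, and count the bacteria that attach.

Can we use the adhesin's own domain here? Yes. You would need a different adhesin as the blocker if the bound domain might grab its counterpart on the bacteria, creating clumps and keeping counts high despite covering the ligand. But remember those coated wells. This domain is active, and it holds no bacteria, so it offers them no new foothold.

Go ahead as planned, with buffer and an equimolar nonbinding domain as controls. Divide each donor's treated mean by the buffer mean, and read a specific decrease as ordinary competition for ClfB's binding sites.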